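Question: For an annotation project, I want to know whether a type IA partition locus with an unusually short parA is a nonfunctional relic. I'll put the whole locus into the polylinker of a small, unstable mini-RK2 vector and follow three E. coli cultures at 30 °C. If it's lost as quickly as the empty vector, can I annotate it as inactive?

Best answer: Your test piece shares a very short stretch of DNA with everything the readout depends on. When a binding protein fans out from its target, surrounding genes can fall silent, and the resulting harm can hide whatever good it does.

Your ParB may extend from parS into the replication genes or marker. Matching loss curves could then mean either a dead locus or a live one that handicaps its vector, so the annotation would be unsafe.

Bracket the locus, including parS, with two symmetric, high-affinity lac operators, keeping the vector's genes outside. Add lacIq to the backbone, because operators alone aren't enough, and leave out lac inducers. Bound LacI probably fences ParB in. Compare locus and empty vector, both with and without lacIq. Stabilization only with lacIq would suggest masked activity. If neither version is stabilized, report only that you detected no activity in this host.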